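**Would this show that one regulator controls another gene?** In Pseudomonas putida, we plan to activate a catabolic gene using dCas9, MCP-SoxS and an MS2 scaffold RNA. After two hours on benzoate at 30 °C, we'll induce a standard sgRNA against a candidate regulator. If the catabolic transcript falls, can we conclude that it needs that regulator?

**Best answer:** Your two guides are built differently, yet need the same partner. When a supply is fixed, the readier user can exclude the other. Something similar probably happens when DNA breaks are labelled with fluorescent nucleotides: an enzyme adds the natural ones in the mixture faster, leaving some ends dark.

Here the sgRNA could take dCas9 from the activator. Your transcript would fall, and you would credit a regulator that may be irrelevant.

In E. coli, plain sgRNA appears to outcompete MS2 scaffold RNA, even without a target. Results differ between labs, and in your host this is only a suspicion. Put the same MS2 scaffold on both guides, aiming the repressor downstream of its promoter, where in E. coli it still represses despite recruiting SoxS. Confirm the knockdown, then induce a targetless version. That should leave the catabolic transcript unchanged. If it doesn't, lower its expression, and the real repressor's to match, before interpreting the knockdown.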